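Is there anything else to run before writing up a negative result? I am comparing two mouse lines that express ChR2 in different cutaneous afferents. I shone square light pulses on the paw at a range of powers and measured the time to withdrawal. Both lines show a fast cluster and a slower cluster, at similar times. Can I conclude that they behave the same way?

Try a slow ramp first. Square pulses synchronize afferents, and lines that resemble each other that way can diverge when light builds gradually.

Alongside your pulses, increase intensity linearly over 15 s, stopping at withdrawal, with the same slope for both lines. Repeat at least seven times per mouse, keeping nonresponses as censored. Compare per-mouse medians and coefficients of variation (SD/mean), because one line may respond steadily while the other swings between prompt and late. The evidence is narrow and your lines may still match, but testing both waveforms will tell you.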